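An enzymologist would naturally assume that a product of the right length is the right product. Yet a reverse transcriptase meant to jump onto a second kind of template can also jump onto another copy of the first. Both products can share a gel band, inflating the intended one until sequencing distinguishes them. Sorting by one property cannot establish identity.

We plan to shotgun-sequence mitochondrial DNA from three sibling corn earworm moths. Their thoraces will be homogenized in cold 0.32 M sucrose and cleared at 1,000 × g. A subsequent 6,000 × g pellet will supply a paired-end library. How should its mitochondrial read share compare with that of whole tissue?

This plan also trusts one window to select one thing.

| Role | Gel | Centrifuge |
|---|---|---|
| Window | Product length | 1,000–6,000 × g |
| Expected | Intended jump | Mitochondria |
| Also present | Unintended jump | Nuclear material |
| Independent test | Sequencing | Two-gene qPCR |

The comparison warns that purity may be overestimated. How badly is a fact about moth thorax: so much nuclear DNA survives the first spin that you should expect no gain, and possibly a loss.

Use the intermediate spin to discard that material, then pellet its supernatant at 13,000 × g for 10 minutes at 4 °C. Tune the intermediate force around 6,000 × g by qPCR for a mitochondrial and a single-copy nuclear gene, and sequence the final pellet.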